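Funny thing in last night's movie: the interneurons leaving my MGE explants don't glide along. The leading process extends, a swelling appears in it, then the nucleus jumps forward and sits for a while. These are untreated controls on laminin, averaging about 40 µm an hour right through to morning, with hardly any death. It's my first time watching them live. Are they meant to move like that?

Yes, that's exactly how they're meant to move. It's called saltatory migration, and you've described the classic cycle for MGE interneurons. The leading process explores ahead, the centrosome and Golgi move forward into the swelling, and the nucleus then catches up, squeezed by actomyosin contraction at the rear and pulled along microtubules by dynein. That jump is nucleokinesis, and the pause afterwards is the cell setting up its next step.

An average of 40 µm an hour is a healthy speed. Holding it until morning with hardly any death also tells you that the medium, temperature and light dose suit them, so I'd keep everything as it is. You'll probably also see leading processes branch, with one branch retracting as the nucleus follows the other, which is how they steer. Occasional complete reversals are normal too.

If you plan to quantify the movement, a frame every three to five minutes is fine for overall speed and direction, while one every minute or so is better for resolving individual jumps. Track the centre of the nucleus or soma, since the leading tip extends and retracts even when the cell is going nowhere. Alongside mean speed, measure jump frequency, jump length and the fraction of time spent paused, because a treatment can change the rhythm while barely changing the average. A forward movement of at least 5 µm is a common working definition of a jump. Whichever threshold you choose, keep it and the frame interval the same across conditions, as both affect the numbers.

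Pick cells that have cleared the crowded explant edge, since contact with neighbours alters their movement, and treat separate embryos or preparations as your replicates. Last night's movie is a good baseline for settling those rules before you add any treatments. Try drawing a kymograph along one straight track, too: the pauses and jumps show up as a staircase, which makes a very clear figure.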